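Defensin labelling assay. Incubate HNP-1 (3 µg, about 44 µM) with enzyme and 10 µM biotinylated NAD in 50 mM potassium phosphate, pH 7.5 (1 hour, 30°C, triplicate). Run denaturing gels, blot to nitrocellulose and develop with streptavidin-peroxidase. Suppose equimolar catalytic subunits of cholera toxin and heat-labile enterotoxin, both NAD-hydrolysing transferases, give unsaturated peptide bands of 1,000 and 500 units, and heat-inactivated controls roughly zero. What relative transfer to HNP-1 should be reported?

Transfer attaches biotinylated ADP-ribose covalently to HNP-1, so unsaturated streptavidin signal tracks the amount of label incorporated. Hydrolysis also releases free ADP-ribose, which could react chemically with the peptide, and heat-inactivated controls would not reveal this. However, such glycation is slow and generally needs far higher concentrations or longer incubations. Here free ADP-ribose cannot exceed 10 µM, exposure lasts one hour at 30°C, and HNP-1 has no lysines, so its contribution should be negligible.

Report that the cholera toxin subunit transfers about twice as much label to HNP-1 as the heat-labile enterotoxin subunit under these conditions (100% versus 50%), with the spread of the triplicates.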